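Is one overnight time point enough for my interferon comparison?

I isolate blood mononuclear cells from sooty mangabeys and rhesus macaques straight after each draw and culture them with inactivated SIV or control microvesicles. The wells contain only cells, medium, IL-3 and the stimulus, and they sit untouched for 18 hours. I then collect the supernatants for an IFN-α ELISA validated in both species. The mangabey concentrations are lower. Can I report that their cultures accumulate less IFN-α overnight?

Yes, your design supports that statement.

Overnight comparisons of these species go wrong when the readout is intracellular staining and brefeldin A is added late. Both species induce IFN-α strongly within 2 hours of meeting inactivated SIV, but mangabeys shut down sooner. A secretion block at 8 hours can therefore find their cells nearly empty, which is why staining calls for a block at about 2 hours.

You are measuring supernatant from undisturbed wells. Interferon released in the early burst went into the very liquid you collected, so it contributes to your result even if the cells stopped making it long before harvest. You also processed both species promptly, which removes the concern that waiting may weaken mangabey cells.

Go ahead as usual. Read concentrations from the standard curve, correct for dilution, subtract each animal's microvesicle control, and compare the species using animals as the replicates. Keep brefeldin A out of these wells, since it would block the release you are measuring. Describe the result as IFN-α accumulated over 18 hours, which leaves open how many cells responded and for how long.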